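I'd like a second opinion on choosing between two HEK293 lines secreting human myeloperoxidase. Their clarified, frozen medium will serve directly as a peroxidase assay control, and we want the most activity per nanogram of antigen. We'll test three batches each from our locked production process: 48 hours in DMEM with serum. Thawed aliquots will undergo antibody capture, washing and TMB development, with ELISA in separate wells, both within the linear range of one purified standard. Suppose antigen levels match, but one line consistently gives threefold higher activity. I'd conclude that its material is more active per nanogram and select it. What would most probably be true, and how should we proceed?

Equal antigen with unequal activity is plausible for myeloperoxidase. An ELISA can count protein that lacks functional heme, whereas TMB turnover requires properly assembled enzyme, and HEK293 lines may differ in how completely they assemble it.

Could the difference instead come from the measurement? Serum and DMEM contain substances that inhibit peroxidases, consume peroxide or add background color, but capture and washing remove most of them, and both lines use the same medium. Saturation is unlikely because both readings lie within the linear range. Secreted myeloperoxidase is largely the precursor form, which antibodies might recognize differently from a mature purified standard. That would mainly shift the absolute values for both lines together, and is unlikely to create a consistent threefold gap.

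Heme supply, harvest time and sensitivity to freezing could each contribute to a real difference. They would matter if the claim concerned the intrinsic catalytic rate of fully assembled enzyme, or if production conditions were going to change. Here the process is locked, the tested aliquots have been frozen and thawed like the final product, and three batches establish repeatability. Better heme loading or better survival on thawing is therefore part of the property being selected.

Using the medium directly could lower the signal in an assay without a wash step. However, matched antigen levels mean that equal doses bring along similar amounts of the same medium, so a reversal of the ranking is improbable.

With fairly high confidence, the higher line supplies about threefold more captured activity per nanogram of antigen, most likely because a larger fraction of its protein is functional. Select that line and go ahead, assigning the control its working value in the assay where it will be used.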